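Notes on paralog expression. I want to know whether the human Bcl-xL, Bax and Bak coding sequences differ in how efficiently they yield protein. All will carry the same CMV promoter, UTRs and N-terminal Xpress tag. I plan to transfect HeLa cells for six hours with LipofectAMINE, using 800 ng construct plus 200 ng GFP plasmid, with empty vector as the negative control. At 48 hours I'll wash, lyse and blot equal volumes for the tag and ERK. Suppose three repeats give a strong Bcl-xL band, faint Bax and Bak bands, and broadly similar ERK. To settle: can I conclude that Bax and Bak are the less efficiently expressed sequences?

Your matched promoter, UTRs and tag remove several sources of variation, but these proteins also determine whether the cells making them survive. Overexpressed Bax and Bak permeabilise mitochondria and trigger apoptosis, whereas Bcl-xL protects against it. With CMV-driven expression in HeLa cells, substantial killing is likely within the first day. The highest expressers will shut down translation, detach and be discarded in your wash, so by 48 hours you will mostly sample untransfected cells and weak expressers. Bcl-xL cells will meanwhile keep accumulating protein. This could easily produce a severalfold or larger difference from equally efficient coding sequences.

Similar ERK doesn't rule that out, because it comes from every attached cell. If, as a rough illustration, 20–30% were transfected, losing nearly all of them would lower ERK only modestly while removing almost all the tagged protein. Your cotransfected GFP is more informative. I would expect far fewer green cells and less GFP protein with Bax and Bak than with empty vector or Bcl-xL. Normalising to GFP won't fully repair the comparison, though, since the survivors are selected for low expression.

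Different protein half-lives could also affect the 48-hour bands. That matters if you mean translation efficiency specifically, but there is less reason to expect it to dominate than cell death.

So no, you can't conclude that Bax and Bak are less efficiently expressed. The likeliest reading is that they killed the cells expressing them. Compare the constructs early, at roughly 8–12 hours, pooling floating and attached cells and blotting for GFP and cleaved PARP as well. Adding zVAD-fmk from transfection will help retain cells, although it won't prevent mitochondrial damage. For a cleaner answer, use minimally altered, non-killing BH3 mutants of Bax and Bak with a short pulse label normalised to mRNA, or translate equal amounts of the three mRNAs in a cell-free system.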